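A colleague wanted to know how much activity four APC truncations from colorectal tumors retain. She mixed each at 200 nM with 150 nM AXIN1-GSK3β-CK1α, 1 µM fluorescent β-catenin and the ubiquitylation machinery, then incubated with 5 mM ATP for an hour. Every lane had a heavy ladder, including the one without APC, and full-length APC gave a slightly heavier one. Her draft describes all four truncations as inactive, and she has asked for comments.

That conclusion is premature. Unrestrained kinases let AXIN1 process so much β-catenin that partial APC activity gets lost in the background. She should repeat the comparison with about 5 µM CHIR-99021 in all tubes, keeping 5 mM ATP and stopping at 30 minutes. Although it sounds like a negative control, this dose only slows GSK3, and reactions lacking APC suffer most. Full-length APC should then stimulate roughly sixfold, leaving room to see intermediate truncations. The best dose is not firmly established, so she should first titrate it with and without full-length APC.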